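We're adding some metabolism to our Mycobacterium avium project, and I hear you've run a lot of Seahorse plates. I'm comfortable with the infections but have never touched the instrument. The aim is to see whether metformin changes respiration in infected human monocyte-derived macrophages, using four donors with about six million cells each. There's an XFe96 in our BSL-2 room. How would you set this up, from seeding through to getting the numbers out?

I'd run one Mito Stress Test plate per donor, comparing uninfected and infected cells with and without metformin, with six wells per group. Differentiate with M-CSF for six or seven days, then replate at 50,000 per well in 80 µl, leaving the corners as blanks. Rest overnight, infect at your usual MOI, wash, and treat for 24 hours. Try 0.02, 0.2 and 2 mM metformin, spanning plasma levels to clear complex I inhibition.

Pilot cell density and FCCP (0.5 to 3 µM) first, including bacteria-only wells because M. avium respires too. Confirm your biosafety approval covers the instrument.

Hydrate the cartridge overnight at 37°C without CO2, and leave the instrument on. Next day, wash into XF RPMI, pH 7.4, with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, maintaining metformin. Incubate in 180 µl for 45 to 60 minutes without CO2 while you load and calibrate the cartridge. Ports take 20, 22 and 25 µl of tenfold stocks, giving 1.5 µM oligomycin, your chosen FCCP, then 0.5 µM each rotenone/antimycin A. Use three cycles per stage, mixing and measuring for three minutes each.

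In heavy mycobacterial infections, FCCP can inflate the final rate subtracted as background, making basal respiration and proton leak falsely low or negative. This may not apply to M. avium, so include wells with vehicle replacing FCCP in your pilot. If they finish lower, keep such wells in every group and use their background for those two values.

Normalize to nuclear counts and export from Wave. Compare basal, ATP-linked and maximal respiration, plus ECAR, which should rise if metformin inhibits respiration. Average the wells and analyze paired by donor, so n is four.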